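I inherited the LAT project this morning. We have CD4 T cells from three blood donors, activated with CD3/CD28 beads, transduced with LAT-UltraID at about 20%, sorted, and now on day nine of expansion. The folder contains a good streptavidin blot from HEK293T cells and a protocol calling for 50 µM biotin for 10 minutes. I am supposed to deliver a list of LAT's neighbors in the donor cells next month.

That blot tells me the enzyme works, but I could copy its conditions and get empty lanes from every donor. Expanded primary T cells can need hours of labeling and far more biotin. Their own carboxylases may compete for it, although that is unproven.

So my default becomes 500 µM for 16 hours at 37°C. I need an aqueous stock, since our 50 mM DMSO stock would put 1% solvent on the cells. Should I starve them of biotin first? No, that risks a stress response, so they stay in their regular medium.

These numbers rest on little evidence, so I'll first try 50 and 500 µM, each for 2 and 16 hours. Untransduced and GFP-UltraID cells at the same activation stage go alongside, all with and without extra biotin. I want the mildest treatment that lifts LAT clearly above its no-addition lane with bands unlike GFP's, while leaving viability, CD69 and cytokines alone.

Overnight labeling will pool all the neighbors from that period. If we later ask about signaling order, I'll use roughly 2-hour windows.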